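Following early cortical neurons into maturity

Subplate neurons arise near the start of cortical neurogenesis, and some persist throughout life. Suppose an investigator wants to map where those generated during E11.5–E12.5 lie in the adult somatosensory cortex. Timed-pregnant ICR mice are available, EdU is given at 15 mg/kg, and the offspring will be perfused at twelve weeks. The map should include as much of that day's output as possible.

The usual approach is to inject every four hours so that no S phase escapes, but here that can leave almost no pups alive. Perinatal survival limits the schedule before coverage does, and tolerance appears to depend on stage. Four-hour dosing costs somewhat under half the pups during E10.5–E11.5, yet nearly all a day later. For E11.5–E12.5, give four 15 mg/kg injections six hours apart, which permits rearing and labels about five times as densely as one pulse. Exact survival is uncertain, so first record stillbirths and abandonment in pilot litters.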